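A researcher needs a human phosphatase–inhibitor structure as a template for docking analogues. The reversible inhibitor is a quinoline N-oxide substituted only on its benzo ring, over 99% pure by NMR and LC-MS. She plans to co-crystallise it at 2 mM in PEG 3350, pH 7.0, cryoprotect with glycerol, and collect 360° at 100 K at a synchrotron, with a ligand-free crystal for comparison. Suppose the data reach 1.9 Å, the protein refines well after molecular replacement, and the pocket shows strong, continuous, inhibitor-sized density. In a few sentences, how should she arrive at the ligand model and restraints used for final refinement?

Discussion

The usual route is to generate restraints from the inhibitor's SMILES, fit it into difference density and refine. That assumes the molecule in the pocket is the one in the vial. Between the two lie days in a drop, selection by the protein and an X-ray exposure.

Glycerol or PEG is an unlikely explanation for strong density shaped like a substituted bicycle, and the ligand-free crystal helps exclude both. Synthetic impurities are also unlikely at this purity. Neither argument covers a product formed after analysis.

Quinoline N-oxides are photoreactive, and those unsubstituted at C2 can rearrange in aqueous solution to quinolin-2(1H)-ones under near-ultraviolet light, including daylight. The product has the same mass and nearly the same outline, but oxygen has moved to C2 and nitrogen has become a hydrogen-bond donor. With ligand at 2 mM, probably well above the protein concentration, partial conversion could fill the site if the lactam binds better. X-ray reduction could instead remove the oxygen. Either product would give continuous, inhibitor-sized density and almost unchanged R factors, while N-oxide restraints would impose the wrong chemistry on the docking template. At 1.9 Å, bond lengths will not settle this, but the position of a well-ordered exocyclic oxygen should be visible.

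She should therefore first fit the substituted quinoline without that oxygen, using the benzo substituents to orient it, and locate the oxygen from the difference peak and hydrogen-bonding partners. A peak beside N1 supports planar aromatic N-oxide restraints with an N–O distance near 1.30 Å. A peak beside C2 calls for lactam restraints, and that complex should not be presented as the N-oxide's binding mode. The intact inhibitor remains the likelier result, but conversion is a sufficient risk to justify two precautions: keeping stocks and drops away from light, and comparing maps from the earliest complete wedge with later frames for oxygen loss. Final refinement should use the species that the early data support.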